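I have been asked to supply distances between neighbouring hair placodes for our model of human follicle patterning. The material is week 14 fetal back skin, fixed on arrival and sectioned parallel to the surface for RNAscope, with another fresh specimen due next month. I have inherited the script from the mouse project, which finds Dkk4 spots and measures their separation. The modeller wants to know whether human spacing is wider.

My distances depend on finding every placode, and DKK4 is essentially undetectable in uncultured human fetal skin. The script would measure gaps between background specks. I'll take coordinates from EDAR or FGF20 instead, in both species.

Before telling the modeller that DKK4 is below detection, I need the probe to stain fresh explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours, with vehicle alongside. That induced signal only validates the probe, so it stays out of the spacing data. Blank native placodes won't prove DKK4 has no function.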